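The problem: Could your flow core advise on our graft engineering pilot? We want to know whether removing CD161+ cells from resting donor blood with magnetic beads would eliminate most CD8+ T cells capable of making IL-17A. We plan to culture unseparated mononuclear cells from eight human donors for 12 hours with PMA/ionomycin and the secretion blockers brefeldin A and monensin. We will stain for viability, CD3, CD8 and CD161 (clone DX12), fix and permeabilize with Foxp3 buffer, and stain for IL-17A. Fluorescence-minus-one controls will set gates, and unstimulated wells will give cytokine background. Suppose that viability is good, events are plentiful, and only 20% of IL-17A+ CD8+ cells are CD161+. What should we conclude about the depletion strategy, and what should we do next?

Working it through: Taken at face value, the result suggests that depletion would leave 80% of the IL-17A-producing CD8+ cells behind. That inference requires CD161 staining after culture to identify the same cells that beads would capture from resting blood.

Poor viability and sparse events are excluded by the stated results, while the controls address gate placement and cytokine background. Foxp3 buffer can damage some epitopes, but DX12 is applied before fixation, making that a weaker explanation. Magnetic beads might miss dim cells, although this would affect the eventual separation and cannot explain the present staining.

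The timing of the measurement remains a problem. CD161 is read after 12 hours of powerful stimulation, and it is known to be capable of falling from the surface on activation. Brefeldin A and monensin would also hinder its replacement by disrupting transport. A cell that began strongly positive could therefore make IL-17A and finish in the negative gate. Fluorescence-minus-one controls cannot reveal that history, and the unstimulated wells contain too few producers to identify their starting phenotype.

Background knowledge strengthens the suspicion. In human blood, CD8+ cells capable of making IL-17A are concentrated in the CD161-high population, largely MAIT cells. Finding only 20% positive is therefore more suggestive of marker loss than of a dominant negative population, although it does not prove loss. A shorter stimulation might reduce the distortion, but separating the cells beforehand removes the ambiguity and tests the intended procedure.

The pilot should not be taken as evidence that depletion fails. The next experiment should split each donor's resting cells into CD161 bead-depleted and mock-depleted portions, confirming removal before stimulation with an antibody that the depletion reagent does not block. Both portions should then undergo the same stimulation, with the outcome expressed as the number of IL-17A+ CD8+ T cells remaining per starting cell input, regardless of their final CD161 staining.

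Efficient depletion is more likely than not to remove most producers, and the strategy should stay in development pending that direct comparison.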